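Can a marker change the thing it reports? When two kinds of dye-labelled peptide assemble into fibers, their apparent mixing can depend on which kind bears which dye. The dyes probably shift the attractions between building blocks. More generally, a result from one labelled arrangement may describe only that arrangement.

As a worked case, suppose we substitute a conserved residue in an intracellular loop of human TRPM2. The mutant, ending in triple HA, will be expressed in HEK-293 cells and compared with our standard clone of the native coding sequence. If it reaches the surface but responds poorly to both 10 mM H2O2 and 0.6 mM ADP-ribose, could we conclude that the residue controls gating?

Here the label changes along with the variable of interest, and added bulk or charge can have effects of its own. Just as a dye's influence may be credited to its peptide, the epitopes' influence would be credited to the substitution. A harmless mutation would look crippling.

C-terminal triple HA produces this whole picture unaided: surface expression persists, peroxide responses nearly disappear, and ADP-ribose currents shrink markedly. Disturbance of the nearby NUDT9H domain is the probable reason. Giving both channels that tag would merely impair both.

Instead, build each with one HA copy followed at once by a stop codon, which largely restores wild-type function. Repeat both stimuli with matched pipette calcium, keeping the untagged clone as a reference, and confirm any remaining defect in an untagged mutant.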